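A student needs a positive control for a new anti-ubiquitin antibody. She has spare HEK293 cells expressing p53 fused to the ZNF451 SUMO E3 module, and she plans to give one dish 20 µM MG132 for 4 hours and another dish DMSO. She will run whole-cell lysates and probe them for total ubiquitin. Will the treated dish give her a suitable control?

**1. When would this treatment work against someone using these cells?**

It would do so if the goal were to preserve SUMO2/3 on the fusion. This dose and duration of MG132 weaken the SUMO2/3 signal on the p53 fusion immunoprecipitated from cleared HEK293 lysates. Labs get differing results with proteasome inhibition, so anyone making that measurement should compare drug with vehicle and retain the drug only if SUMO2/3 per unit of fusion goes up.

**2. Does that concern reach her blot?**

No, because she is detecting total ubiquitin. The proteasome continually destroys polyubiquitinated proteins, and blocking it makes them accumulate. Her control does not depend on how much SUMO2/3 the fusion carries.

**3. What should she do, and what should she see?**

She should load equal amounts of protein from the two dishes, using a lysis buffer with fresh N-ethylmaleimide to inhibit deubiquitinases. A working antibody should show a heavier high-molecular-weight smear in the treated lane. She should add MG132 as planned and use that lysate as her positive control.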